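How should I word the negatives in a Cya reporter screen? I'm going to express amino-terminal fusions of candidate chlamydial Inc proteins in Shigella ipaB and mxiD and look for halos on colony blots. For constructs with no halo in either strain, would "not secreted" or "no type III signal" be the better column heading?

Neither fits yet, because most Inc fusions in that column will show secretion in liquid culture. Grow every one in broth, in both strains, and immunoblot pellet and concentrated supernatant for Cya. Confirm that cytosolic CRP stays inside and that ipaB exports IpaD. Judging against expression is a sensible way to score: a clear fraction released only by ipaB is positive, whereas a trace of a hugely abundant fusion isn't. Use "no signal detected" for the expressed fusions that come up negative in this assay too.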